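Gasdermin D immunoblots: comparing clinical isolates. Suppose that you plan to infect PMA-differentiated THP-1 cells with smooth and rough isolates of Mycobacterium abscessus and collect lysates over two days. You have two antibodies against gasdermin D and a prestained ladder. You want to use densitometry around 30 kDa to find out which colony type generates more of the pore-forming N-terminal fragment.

Put lysate from cells treated with LPS plus nigericin on every gel, and let that lane define the band you measure.

THP-1 cells infected with M. tuberculosis, M. kansasii or M. smegmatis give two gasdermin D bands at 30–32 kDa, of which only the upper lines up with the canonical pore-forming fragment. Both react with two different antibodies, so neither a second antibody nor a ladder settles which to measure. M. abscessus may give a different pattern. Start with the following procedure, and read the number and order of bands from your own blot.

1. Treat differentiated THP-1 cells with 100 ng/mL LPS for 4 hours, followed by 20 µM nigericin for 30 minutes, and lyse them.
2. Run this reference beside the infected lysates and matched uninfected lysates on a 12% Bis-Tris gel.
3. Probe for gasdermin D, and choose an unsaturated exposure that keeps close bands distinct.
4. If there is one well-resolved band and it aligns with the reference, use ordinary densitometry.
5. If there are two, quantify only the one that co-migrates with the reference as the canonical fragment. Measure the other in its own box and list it as unassigned.
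6. Compare the isolates with and without the unassigned band, and say whether the answer changes.

The last step matters because the origin of the lower band in the known doublet is unresolved. It might be a product of alternative cleavage, or the canonical fragment trimmed or modified afterward. Adding it could overstate canonical cleavage, and omitting it could understate it. Its ability to form pores is also unproven, so call it neither active nor inactive.

Do not read a doublet as a sign of virulence, because nonpathogenic M. smegmatis produces one too. Report the smooth and rough isolates by their reference-matched signal, and test separately whether death depends on gasdermin D before describing it as pyroptosis.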